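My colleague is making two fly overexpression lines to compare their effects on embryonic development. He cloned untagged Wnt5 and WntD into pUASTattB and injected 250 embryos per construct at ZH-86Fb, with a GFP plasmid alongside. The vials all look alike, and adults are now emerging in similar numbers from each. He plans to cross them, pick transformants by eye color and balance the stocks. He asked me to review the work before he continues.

His approach is sound. The concern with Wnt transgenes arises when pUASTattB carries untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10. Those constructs can kill injected larvae or pupae with no Gal4 present, probably because the hsp70 promoter allows a little expression. Injecting more embryos, lowering the DNA concentration or rearing in the cold may not overcome that, so such projects should begin with a gypsy-insulated backbone.

His inserts, however, are Wnt5 and WntD, both of which give lines in the standard vector. His animals have also passed the stages at which that killing occurs, and are emerging as well as the control. He has no reason to reclone and should proceed as follows.

1. Record the available larval, pupal and adult counts for each construct. Results with Wnt constructs are not uniform across labs, notably for Wg, so his own records are the best check.
2. Cross each injected adult separately to white-eyed flies, and note which crosses are fertile.
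3. Screen the progeny for the eye color marker, and count the independent founders.
4. If a construct gives no founder despite normal survival and fertility, inject another batch. With healthy animals, adding embryos is a sensible response.
5. Balance the third chromosome insertions, and confirm the insert and landing site by PCR.
6. Inspect each stock without a driver for homozygous viability and visible abnormalities.
7. Cross to a suitable Gal4 line to confirm activity, then run the comparison using the same driver and temperature throughout.

Both Wnts and the control already share a backbone and a landing site, so neither will confound the comparison. He can set up the crosses as the adults emerge.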